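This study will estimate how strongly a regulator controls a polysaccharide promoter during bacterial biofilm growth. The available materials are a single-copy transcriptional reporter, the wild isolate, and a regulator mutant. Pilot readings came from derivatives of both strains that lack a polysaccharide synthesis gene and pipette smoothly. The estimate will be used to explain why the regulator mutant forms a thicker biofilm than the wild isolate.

The primary estimate will be mutant activity divided by wild-type activity, with a confidence interval, from matrix-intact reporter strains grown under the biofilm conditions and thoroughly dispersed. A shared synthesis deletion cancels only if it does not interact with the regulator mutation. Otherwise, almost no effect can appear roughly twofold. The pilot pair will therefore run alongside solely to test for interaction, using a two-way ANOVA on log activity. Evidence for this distortion is narrow, so it may be absent here. If the two ratios disagree, the intact ratio will stand.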